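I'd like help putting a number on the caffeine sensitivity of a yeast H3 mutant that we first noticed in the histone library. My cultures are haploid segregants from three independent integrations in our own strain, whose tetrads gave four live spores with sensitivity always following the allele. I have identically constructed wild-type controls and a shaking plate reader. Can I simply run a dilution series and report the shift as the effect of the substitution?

A dose-response curve against the matched control is the usual first choice, and you should go ahead with it. I would hesitate over cells taken straight from the library, which can be diploid despite mating normally, or can owe their phenotype to another mutation. Yours descend from independent integrations with healthy tetrads and cosegregating sensitivity, so further strain construction would add nothing.

Grow one segregant from each integration, along with the controls, to log phase. Inoculate them at the same low density into a twofold caffeine series, including drug-free wells and medium blanks. Vary the strains' positions on the plate, and repeat on separate days.

Subtract the blanks and take the slope of ln(optical density) against time during exponential growth. Divide each rate by that isolate's drug-free rate, so that general slow growth is not counted as sensitivity. Fit the concentration that halves the rate, and report the mutant-to-control ratio with its variation among isolates. You can describe that shift as the substitution's effect in your background.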